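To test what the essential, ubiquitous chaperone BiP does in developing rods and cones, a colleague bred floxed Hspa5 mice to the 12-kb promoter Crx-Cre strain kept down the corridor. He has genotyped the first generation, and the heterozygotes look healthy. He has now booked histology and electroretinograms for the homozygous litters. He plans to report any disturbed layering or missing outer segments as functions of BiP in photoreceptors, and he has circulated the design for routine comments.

The 12-kb driver also recombines in pigment epithelium and brain, where BiP is needed too. It could produce whorls and sickly pups that he would wrongly attribute to photoreceptors. Healthy heterozygotes offer no reassurance, and electroretinograms would miss the distinction. He should repeat the cross with supplier-confirmed, 219-kb BAC-Crx-Cre, which can spare lamination and growth while still exposing an outer segment defect. The evidence covers only one gene pair, so he should verify photoreceptor labeling and unlabeled epithelium with a tdTomato reporter, then see which defects appear with the BAC line.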